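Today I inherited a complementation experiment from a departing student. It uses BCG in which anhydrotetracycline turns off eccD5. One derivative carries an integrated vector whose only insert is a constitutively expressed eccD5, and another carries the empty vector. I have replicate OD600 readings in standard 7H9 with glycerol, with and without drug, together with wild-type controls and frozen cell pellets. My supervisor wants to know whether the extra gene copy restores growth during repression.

Curves like these arise because the drug stops new EccD5 production from the regulated gene, and the existing protein is diluted or degraded until growth falters. A second copy that ignores the drug should keep ESX-5 working and the cells dividing.

Could the medium disguise that rescue? It can when the rescuing gene encodes a porin such as MspA. Then either the copper or the zinc in 7H9 may inhibit the conditional strain, even unrepressed, and I would leave both out. Here the only insert is eccD5. None of these strains has an added porin, so that concern does not apply, and I can analyse the 7H9 readings as they stand.

I will begin with the notebook, checking that the cultures shared a medium batch, antibiotics and starting density. I also need to see that the treated cultures had the same pre-depletion and that the drug was replenished during the run.

Next I will subtract the medium blank, correct for dilutions and plot each replicate on a logarithmic axis. I will fit ln(OD600) against time over the exponential stretch to get the growth rate, and note the lag and final density.

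Then I will examine the controls. Wild type should be indifferent to the drug, and the empty-vector knockdown should grow without it and be inhibited with it. Otherwise, I have no clean defect to complement.

After that I will compare the treated, complemented strain with its untreated counterpart and with wild type. Prompt growth at a similar rate means rescue. A reproducibly intermediate rate means partial complementation, and I would look at expression of the added copy. An isolated late riser could be an escape mutant.

Finally, I will immunoblot the pellets. Under repression, EccD5 should be depleted in the vector strain and present in the complemented strain. If the blots and curves agree, I will report the result from the existing experiment.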